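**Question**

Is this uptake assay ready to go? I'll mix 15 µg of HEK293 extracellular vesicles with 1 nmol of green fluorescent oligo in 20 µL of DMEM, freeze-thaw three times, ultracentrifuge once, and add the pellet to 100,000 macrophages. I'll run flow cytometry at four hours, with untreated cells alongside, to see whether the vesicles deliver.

**Best answer**

People will mention macrophage autofluorescence, but your untreated cells measure that. Look instead at where you retrieve a minute sample and assume you got it all. Whatever stays behind will later look like a biological absence. Crab hormone stores can appear emptied, for example, just because the small regions holding the hormone were lost in dissection.

Your retrieval step is the ultracentrifugation, and it could give you a false negative. Even one spin of about 15 µg can eliminate nearly all vesicle-associated oligo signal, probably because little of the prep is recovered, though the evidence is limited.

Unless you've verified recovery, skip it. Put the full 20 µL on the cells, for a final 250 µL, and subtract the fluorescence of cells given 4 µM oligo alone. Match that control to your total input, since most oligo probably stays free.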